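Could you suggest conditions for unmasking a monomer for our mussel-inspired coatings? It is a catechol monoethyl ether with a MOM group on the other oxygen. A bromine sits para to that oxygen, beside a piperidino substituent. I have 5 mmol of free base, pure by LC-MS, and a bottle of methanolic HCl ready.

Use HBr instead. On such an electron-rich ring, HCl can remove bromine or replace it with chlorine, probably through reversible bromination. With bromide, any released halogen can regenerate your monomer.

Precedent is thin, so try a little first. Slowly add acetyl bromide, 0.30 mL per mmol, to a 0.1 M solution in dry methanol at −60 °C. Stir for 30 minutes cold and about 12 hours at room temperature, then evaporate to the hydrobromide. Check by LC-MS for chloro and debrominated impurities, 44 and 78 units below the ⁷⁹Br ion.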